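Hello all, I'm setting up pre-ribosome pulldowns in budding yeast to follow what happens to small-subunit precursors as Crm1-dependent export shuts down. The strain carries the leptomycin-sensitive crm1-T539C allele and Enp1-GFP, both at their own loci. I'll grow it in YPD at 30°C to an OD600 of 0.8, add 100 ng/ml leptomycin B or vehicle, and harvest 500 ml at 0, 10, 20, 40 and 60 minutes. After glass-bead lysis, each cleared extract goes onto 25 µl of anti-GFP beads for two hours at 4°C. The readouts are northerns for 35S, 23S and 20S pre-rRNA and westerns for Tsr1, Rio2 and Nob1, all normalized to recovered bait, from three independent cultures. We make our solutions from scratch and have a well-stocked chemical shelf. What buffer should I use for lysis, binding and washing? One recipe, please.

The first concern is whether the export block must be maintained after lysis, since the particles spend two hours in drug-free extract. Leptomycin B attaches covalently to the cysteine introduced by T539C, so dilution should not appreciably restore Crm1 in the cold. A released precursor also has no intact nuclear envelope to cross. Adding leptomycin to the buffer would therefore achieve nothing.

A formerly nuclear particle does meet cytoplasmic factors in the lysate, which raises the possibility that Nob1 converts its 20S to 18S on the beads. Efficient cleavage, however, depends on nucleotide-driven maturation steps, and these are strongly disfavoured in diluted extract at 4°C without added ATP, GTP or manganese. Chelating metals to stop it would do more harm, because the RNA needs magnesium to remain folded and hold its proteins. Moderate magnesium without EDTA suits the particle.

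Salt could also distort the result. Stringent washes risk stripping assembly factors or releasing Enp1 itself, and normalizing to bait would not correct either loss. About 100 mM salt with a little nonionic detergent ordinarily preserves these complexes and permits tight GFP binding. Glass beads also break vacuoles, exposing the particles to proteases and nucleases, but that is the normal burden of a yeast pulldown, handled by cold, clean solutions and routine protease inhibitors. Phosphatase inhibitors have no clear role, since the readouts concern RNA and factor occupancy.

Nothing here calls for departing from a conventional pre-ribosome buffer, and confidence in that choice is high. For lysis, binding and all washes, use 50 mM Tris-HCl at pH 7.5 (adjusted cold), 100 mM NaCl, 5 mM MgCl₂, 0.1% NP-40 and 5% glycerol, made in RNase-free water and kept ice-cold, with 1 mM DTT, 1 mM PMSF, 1 µg/ml pepstatin A and 1 µg/ml leupeptin added just before use.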